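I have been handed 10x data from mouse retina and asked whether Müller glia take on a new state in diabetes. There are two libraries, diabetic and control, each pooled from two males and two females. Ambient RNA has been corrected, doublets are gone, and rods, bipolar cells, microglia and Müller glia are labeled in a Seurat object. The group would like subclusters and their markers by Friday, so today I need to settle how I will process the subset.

Ordinarily I would drop mitochondrial, ribosomal, sex and dissociation genes, subset, and run PCA. That list misses Cmss1 and Cdk8, which look like any other protein-coding genes but can be raised throughout one mouse library, even after ambient correction. Since each condition here is one library, they could hand me a convincing "diabetic" subcluster. Misassigned ribosomal RNA reads might be responsible, though that is unproven.

First, I will extend my list with Cmss1, Cdk8, Gm42418 and Malat1, confirming the symbols in our reference. If these mice overexpress a transgene, I should consider it and its pseudogenes too.

The crucial work comes before subsetting. I will compare the two libraries separately in rods, bipolar cells, microglia and Müller glia, flagging genes that move the same way in all four, starting at an absolute log2 fold change above 1. Looking at Müller glia alone, I could never see that a shift belongs to the whole library.

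Then I will read the flagged names. A handful with nothing in common joins `exclude`. A coherent program, such as interferon signaling, stays.

On the subset, before scaling and PCA, I will run the following, which leaves the counts intact:

```r
mg <- FindVariableFeatures(mg, nfeatures = 3000)
VariableFeatures(mg) <- head(setdiff(VariableFeatures(mg), exclude), 2000)
```

I will cluster both ways and compare loadings, markers and library composition. A real state should survive with sensible markers. The suspects also get marked in my differential expression tables.

Because the pools mix sexes, I will assign cells using Xist and Y-linked counts. A cluster from one sex in one library, with Cdkn1a and Fkbp5 recurring in another cell type, might be one stressed mouse. If I remove it, I will say so.

The case against these genes is observational, and our libraries may be unaffected, but exclusion costs little. Diabetes could also shift genes everywhere, so firm conclusions will need replicate libraries.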